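Measure the iron, a materials scientist would think, and you know how much iron oxide nanoparticle you have. Yet stabilizing those particles in warm citric acid can partly dissolve them. The dissolved iron still registers, while contributing almost no magnetic heating, so the particles look feebler per gram.

Likewise, microbiologists measure protein injected into host cells by digesting away whatever lies outside. But engulfed bacteria shelter protein too, so a cell line that seems to receive more injections may simply swallow more bacteria. Each assay counts more than its name admits.

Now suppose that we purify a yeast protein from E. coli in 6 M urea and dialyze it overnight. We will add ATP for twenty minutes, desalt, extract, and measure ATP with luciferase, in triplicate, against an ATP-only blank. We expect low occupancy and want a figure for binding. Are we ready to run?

Again our detector cannot tell where its signal originated, so unrecognized contributions get added to the intended one. Any ATP accompanying the protein from the outset corresponds to the dissolved iron or the sheltered protein. We would overestimate binding.

Could any survive that purification? With a bacterial protein, traces of both ATP and ADP can, probably from the expression host. For ours we must find out, and a tube without protein cannot tell us. So add two samples: the same batch without ATP, and buffer alone. Process them identically, express their difference per recovered monomer, and subtract that baseline from the occupancy of ATP-treated protein.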